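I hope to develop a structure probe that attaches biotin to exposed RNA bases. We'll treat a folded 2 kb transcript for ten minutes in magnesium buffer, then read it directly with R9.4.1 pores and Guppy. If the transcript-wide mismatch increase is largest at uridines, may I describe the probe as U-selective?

You'd be inferring chemical preference from a readout with weaknesses of its own. When adjacent units contribute to one signal, altering any of them may break the call that was already closest to failing.

In your setup that tends to be U. Even biotin carried on cytidine raises pooled mismatches chiefly there, probably through its effect on neighbouring calls. Your adduct may behave differently, but the result you describe could come from a C-selective probe, and you would then mark the wrong residues as exposed.

Base the claim on single sites. Correct every position by its rate in several independent untreated preparations, and sort by the excess. See which base is commoner in the leading 5% than in the trailing 5% and the RNA as a whole. Since the adduct is new, also confirm that this sorting identifies the right base in standards whose attachment point is known.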